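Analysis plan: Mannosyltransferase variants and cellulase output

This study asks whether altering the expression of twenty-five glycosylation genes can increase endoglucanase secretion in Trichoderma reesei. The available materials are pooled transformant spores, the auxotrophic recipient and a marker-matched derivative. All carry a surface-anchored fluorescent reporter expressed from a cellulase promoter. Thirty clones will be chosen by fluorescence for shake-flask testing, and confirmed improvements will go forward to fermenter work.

Selection will use protoplasts prepared after 72 hours on 2% microcrystalline cellulose, following a 24-hour glucose preculture. Germling profiles will not be grounds for rejecting the library, because glycosylation may have little influence before secretion becomes intense.

Library and control hyphae will undergo identical digestion (10 mg/mL lysing enzymes, 1 mg/mL cellulase, 30 °C, osmotically stabilized), which leaves sortable fluorescence. Filtered suspensions in 1 M sorbitol will be run at low pressure. If the library extends beyond the control distribution, ninety of its brightest cells will be regenerated individually, anticipating the loss of about two-thirds. Otherwise, we will repeat with a longer induction.

The primary outcome will be supernatant endoglucanase activity on day five divided by mycelial protein, since leftover cellulose biases dry weight. Fold improvement will be that value divided by the marker-matched control's value. The auxotroph could underproduce and will not serve as the denominator.

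Enrichment by this procedure has not been established, so thirty random transformants will also be assayed. Brightness alone will not count as secretion, and success will not be attributed solely to timing.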